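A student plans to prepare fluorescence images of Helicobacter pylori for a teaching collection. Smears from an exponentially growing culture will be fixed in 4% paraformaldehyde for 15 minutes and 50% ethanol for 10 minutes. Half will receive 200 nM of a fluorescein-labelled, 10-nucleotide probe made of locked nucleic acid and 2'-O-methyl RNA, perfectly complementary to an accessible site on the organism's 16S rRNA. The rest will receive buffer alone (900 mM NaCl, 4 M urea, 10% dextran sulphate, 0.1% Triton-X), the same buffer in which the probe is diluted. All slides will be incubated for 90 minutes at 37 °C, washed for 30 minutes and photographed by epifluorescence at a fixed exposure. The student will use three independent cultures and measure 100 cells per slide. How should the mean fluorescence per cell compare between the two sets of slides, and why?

The comparison depends on the probe reaching the ribosomes, remaining bound through the wash and outshining the cells' own background. Paraformaldehyde retains the rRNA, while ethanol and Triton permeabilise the thin Gram-negative envelope enough for a 10-nucleotide probe. Exponentially growing cells supply abundant ribosomes, and the target site is stated to be accessible.

One concern is whether urea can stand in for formamide at 37 °C. Both weaken base pairing, and 4 M urea lowers melting temperature by roughly 10 °C, generally less than 50% formamide does. That might matter for a short DNA probe, but locked nucleic acid and 2'-O-methyl residues bind RNA much more tightly. The 900 mM salt further stabilises the duplex, and dextran sulphate raises the effective probe concentration, so a perfect match should remain comfortably stable. Urea also has a particular relevance to H. pylori, whose urease could turn it into ammonia and shift the pH. However, fixation, ethanol and concentrated urea should leave little activity, and the wash removes the products before imaging.

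Aldehyde fixation also adds some green autofluorescence, and fluorescein dims in acid or under prolonged illumination. The autofluorescence is shared by both sets and should be small beside the signal from hundreds to thousands of labelled ribosomes per cell. An ordinary neutral to slightly alkaline mountant and brief exposures will preserve that signal.

The probe-treated slides should therefore have clearly higher mean fluorescence per cell in all three cultures, showing green curved or spiral rods, while the buffer-only slides show only faint autofluorescence. The difference arises because the probe hybridises to abundant 16S rRNA and holds fluorescein inside the cells as unbound probe washes away. The plan should work as written.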